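**Measuring shielded tPA in freeze-dried echogenic liposomes**

**Why can comparing intact and lysed liposomes mislead?**

Reconstituted freeze-dried echogenic liposomes (DSPC/DOPC/DPPG/cholesterol) shield some tPA from plasminogen and the inhibitor PAI-1, yet that enzyme still cleaves the small substrate Pefachrome tPA. Counting all intact activity as external therefore underestimates the shielded pool. Expect roughly 5–20% of intact activity to be shielded, or 35–40% after washing off loosely bound tPA in physiological buffer.

Activity that survives excess PAI-1 but largely disappears when detergent comes first can look like failed inhibition. It is the measurement itself. This enzyme may lie in the lumen, but could instead sit within bilayers or aggregates, so report it as shielded.

**How do I measure it?**

Use a direct peptide substrate, because plasminogen-coupled assays miss this pool in intact liposomes. Exclude fibrin, which partly protects surface tPA from PAI-1. The following method is workable.

1. Prepare liposomes and matched free tPA at 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4.
2. Set up four equal-volume tubes of each for buffer (A), PAI-1 (B), Triton X-100 (C), and Triton followed by PAI-1 (D).
3. Use 0.5% Triton and a twofold molar excess of PAI-1, allowing five minutes each at room temperature.
4. Dilute 40-fold, then serially, in buffer containing 1 mg/mL BSA.
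5. Mix 100 µL with 100 µL of 2 mM Pefachrome tPA and read initial slopes at 405 nm.

The shielded percentage of activity is **100 × B/A**. Report the background, **100 × D/C**, alongside it, since a few percent matters when shielding is low.

**Does this hold for every preparation?**

Results differ between labs on how much activity lysis adds, so check your own preparation. With the substrate S-2288, similar liposomes may show only about 60% of their lysed activity when intact, for uncertain reasons. Substrate access isn't established for other lipid mixtures, other enzymes or liposomes that were never freeze-dried. The usual intact-versus-lysed comparison is right when substrate cannot reach enclosed enzyme and detergent effects are corrected.

**Which calculation should I use?**

Correct C for Triton's effect by dividing it by free tPA's C/A.

- If free tPA resists PAI-1 or D stays high, fix inhibition or lysis first.
- If corrected C clearly exceeds A, first try the unvalidated estimate **100 × [1 − (A − B)/corrected C]**.
- Otherwise, use 100 × B/A, with B near D meaning little shielding.

If you cannot run this check, report the intact-versus-lysed result as a possible underestimate.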